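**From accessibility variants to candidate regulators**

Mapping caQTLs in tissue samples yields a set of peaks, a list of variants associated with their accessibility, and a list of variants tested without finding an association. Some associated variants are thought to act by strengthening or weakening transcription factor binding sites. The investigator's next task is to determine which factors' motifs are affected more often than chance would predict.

The usual first attempt compares all caQTLs with controls from all peaks. This detects broad regulators, but dilutes factors acting in one cell type.

Supplement it by defining each cell type's accessible regions from a single-cell ATAC atlas of the same tissue and stage. Unrelated individuals suffice. Restrict both caQTLs and non-associated controls to each set, so that they share its background motif content. Compare motif disruption by Fisher's exact test, correcting across motifs and sets. Experience with this approach is limited, so check hits against the candidate factors' expression patterns.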